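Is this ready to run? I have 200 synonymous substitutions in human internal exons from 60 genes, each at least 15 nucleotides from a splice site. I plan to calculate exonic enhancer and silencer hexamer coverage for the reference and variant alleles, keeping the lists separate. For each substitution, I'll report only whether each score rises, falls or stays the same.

Damage to the splice sites is the obvious worry, but your substitutions lie well outside their consensus positions.

You are scoring sequences from many regions without measuring their backgrounds, which can let a favorable neighborhood pass for a distinctive site. When candidate exons compete, this flatters pseudo-exons, and it is better to score exonic coverage against flanking coverage, as (De − Di) / max(De, Di).

However, a wrong ordering requires the compared sequences to have different backgrounds. Your two alleles share the same introns. Regional composition may well raise or lower both scores, but correcting both for the same flanks cannot reverse their order, and direction is all you report. Run it as planned, counting each covered position once and comparing each variant with its reference.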